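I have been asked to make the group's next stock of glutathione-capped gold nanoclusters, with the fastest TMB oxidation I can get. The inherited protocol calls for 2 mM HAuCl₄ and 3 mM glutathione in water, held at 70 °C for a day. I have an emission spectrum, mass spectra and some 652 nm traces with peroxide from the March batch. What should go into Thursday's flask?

Ordinarily I would repeat the luminescent recipe, but it runs near pH 2 and forfeits most of the possible activity. Growth at pH 10 should give roughly thirtyfold faster clusters of similar mass, so those spectra offer no reassurance. Before heating, I will add seven equivalents of NaOH per gold and adjust to about pH 10. The TMB assay stays near pH 3, since neutrality slows it. Evidence for the gain is slim, so I will grow an unadjusted vial too and compare blank-subtracted initial slopes at matched gold.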